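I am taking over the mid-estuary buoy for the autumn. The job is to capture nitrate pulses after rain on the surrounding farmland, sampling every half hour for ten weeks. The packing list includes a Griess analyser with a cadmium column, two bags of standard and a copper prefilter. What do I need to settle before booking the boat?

Above all, I must swap that prefilter for a copper-free one. I will use 0.45 µm polyethersulfone, adding a plastic holder and guard as insurance. Whether regular replacement will hold off fouling is something I will have to find out.

Copper filter assemblies take away anywhere from a fifth to most of the nitrate signal. That is known from one estuarine system, and I will not gamble our storm peaks on this one behaving better. I would still see believable tides, the bagged standards would bypass the problem, and even clean standards fed through copper could look fine.

Should a copper piece prove essential, I will fetch fresh buoy water at high and low tide. Each lot goes through plastic, copper, then plastic, in triplicate, standing as it would between samples. If the first plastic value misses an independent copper-free measurement, I service the analyser. A copper deficit beyond replicate scatter means removing the piece and rechecking recovery. Agreement earns it a provisional place, with independently analysed bottles collected away from the intake. Failing that, the buoy goes out with plastic only.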